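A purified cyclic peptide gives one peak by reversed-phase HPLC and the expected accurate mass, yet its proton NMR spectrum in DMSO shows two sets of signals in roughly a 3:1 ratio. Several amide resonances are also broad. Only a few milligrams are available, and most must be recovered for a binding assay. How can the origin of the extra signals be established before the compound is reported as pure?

The likeliest explanation is two slowly interconverting conformers, usually cis and trans amide isomers, especially if proline or an N-methyl residue is present. The main alternative is a coeluting epimer formed during cyclisation, which has the same mass.

Run a ROESY on the existing sample with a mixing time of 200 to 300 ms. Cross-peaks linking corresponding major and minor signals, with the same sign as the diagonal, demonstrate exchange, whereas ordinary ROEs have the opposite sign. Then record proton spectra in steps from 25 to about 80 °C, stability permitting, and again after cooling. Reversible coalescence or a reversible change in ratio supports conformers. Broad amide signals fit exchange but do not prove it.

A negative result is inconclusive, because exchange may be too slow. In that case, repeat the ROESY warm, or see whether the ratio changes after equilibration in deuterated methanol. Also run a few micrograms by LC-MS with a shallow gradient on a different stationary phase. If two peaks separate, collect and reinject each: conformers regenerate the mixture, while epimers stay distinct. Marfey's analysis on about 50 to 100 micrograms is the fallback.

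Recover the NMR sample by diluting at least twentyfold with water, trapping on C18, eluting with aqueous acetonitrile and lyophilising. Set aside the assay portion before any heating.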